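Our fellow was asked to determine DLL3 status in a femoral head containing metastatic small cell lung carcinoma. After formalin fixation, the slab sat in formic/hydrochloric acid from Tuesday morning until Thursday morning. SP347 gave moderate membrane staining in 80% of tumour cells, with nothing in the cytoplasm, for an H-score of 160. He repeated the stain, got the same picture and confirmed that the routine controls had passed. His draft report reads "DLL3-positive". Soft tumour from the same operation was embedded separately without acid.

The draft should read "indeterminate, possible decalcification artefact". About two days in this mixture can cause cells without DLL3 to stain at their membranes with SP347. Authentic expression typically includes cytoplasmic granules, and this slide has none. A negative report would also be unjustified, since the same treatment can wipe out real signal.

None of his reassurances addresses this. The H-score combines intensity and extent but ignores location, so an artefact can score highly. The repeat came from the same altered block. The controls never entered the acid, so they show only that the staining run worked.

He should now cut fresh sections of the soft tumour, confirm that viable carcinoma is present and stain them. He should record cytoplasm and membrane separately and assign status from that block, where even weak or mixed staining can be accepted.

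The effect is known only from limited cell-line work, with no false-positive rate for tissue and no correction factor. The laboratory can test its own procedure by comparing replicate known negatives with and without 48 hours of acid.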